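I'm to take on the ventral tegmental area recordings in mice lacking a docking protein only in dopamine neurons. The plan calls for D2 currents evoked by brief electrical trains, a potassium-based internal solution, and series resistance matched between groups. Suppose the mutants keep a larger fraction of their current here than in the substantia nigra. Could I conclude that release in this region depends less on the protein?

Unequal recording access would be the first objection, but matching series resistance deals with it. What bothers me more is that I'd be inferring how a signal was made from the mere fact that it appears. With the main path closed, side paths account for more of whatever gets through, and are easily mistaken for it.

Bacterial geneticists meet this when they select for flagellar export of a resistance enzyme. Once the commonest mutants are excluded, many survivors are sending it out through an altered general secretion channel, and survival alone can't tell them apart.

My side path would be norepinephrine axons. They keep the protein, respond to the electrode, and release transmitter that acts on D2 receptors. If their contribution is greater here, I could report a regional difference in release machinery that doesn't exist.

In the nigra, their input is slight relative to the control current but can be about half of the mutant's. I can't assume that share elsewhere, so I'll measure it in both regions and both genotypes. I'll average three baseline peaks, suppress the axons with the α2 agonist UK14,304 at 1 µM for about eight minutes, and average three again. Eight minutes in 1 µM idazoxan should reverse any drop that isn't rundown. I'll claim a regional difference only if it holds in the mutant-to-control ratios of UK14,304-resistant current.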